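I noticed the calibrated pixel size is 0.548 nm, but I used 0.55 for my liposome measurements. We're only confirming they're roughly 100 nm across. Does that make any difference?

No, it makes no practical difference. Using 0.55 instead of 0.548 nm overestimates every diameter by about 0.4%, so a liposome you measured at 100 nm is really 99.6 nm. That error is less than one pixel, and much smaller than the uncertainty in placing the membrane edge or the size spread in a typical preparation.

There's no need to remeasure. If you want the reported values to match the calibration, multiply them by 0.9964, and use 0.548 next time.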